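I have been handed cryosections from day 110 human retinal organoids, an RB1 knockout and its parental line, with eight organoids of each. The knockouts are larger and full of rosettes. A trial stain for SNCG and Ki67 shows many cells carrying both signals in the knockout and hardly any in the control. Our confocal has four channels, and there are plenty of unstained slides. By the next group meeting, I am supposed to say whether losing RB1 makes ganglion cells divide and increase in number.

Before counting, I need to know what those SNCG-positive cells are. Without RB1, proliferating cone precursors can express SNCG, so I could report ganglion expansion while the true ganglion share falls. Adding GAP43 would not settle it, since they can transcribe that too. Nor would mapping tumor on the next section, because I need each counted cell's identity.

I will therefore stain DAPI, Ki67, SNCG and a cone marker together. RXRγ labels some normal ganglion cells, so if it removes neurons in the parental line, I will try CRX and confirm that it labels the tumor cells.

Working through z-stacks, I will trace each SNCG-positive cytoplasm to its own nucleus. Only cone-negative cells count as candidate neurons, and my cycling fraction is Ki67-positive candidates over all candidates. Cells with both SNCG and the cone marker, divided by all SNCG-positive cells, give my contamination for each genotype.

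I also need numbers per organoid, since tumor growth dilutes percentages, and a VSX2 panel in case cycling candidates are progenitors. This scheme has not been benchmarked, so I will ask about single-cell sequencing as a cross-check.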